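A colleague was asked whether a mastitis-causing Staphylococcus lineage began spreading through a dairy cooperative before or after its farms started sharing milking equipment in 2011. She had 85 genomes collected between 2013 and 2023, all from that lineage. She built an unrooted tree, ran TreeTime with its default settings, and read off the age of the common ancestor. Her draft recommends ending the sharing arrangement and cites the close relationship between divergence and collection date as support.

No outgroup anchors this tree, so TreeTime chose the root by root-to-tip regression, and the recommendation rests on that very node. Regression treats related genomes as independent and can misplace the root even when R² is high. Branch durations then conflict with their substitution counts. Even under a strict clock, roughly a fifth to two fifths of such fits may fail diagnostics, although that figure varies with conditions and says nothing about how far the dates move.

Before advising the farms, she should estimate the root and dates together. With branch lengths converted to substitutions, she can run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` in BactDating. Giving TreeTime a better rate would not repair its rooting.

She should then compare the two roots and run DiagnoDating's posterior predictive check, followed by its residual check on posterior trees. If the new fit fails, she should inspect extreme branches and consider recombination, rate variation, population structure or weak temporal signal. Only then should she compare the ancestor's date interval with 2011, remembering that passing does not prove the dates correct.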